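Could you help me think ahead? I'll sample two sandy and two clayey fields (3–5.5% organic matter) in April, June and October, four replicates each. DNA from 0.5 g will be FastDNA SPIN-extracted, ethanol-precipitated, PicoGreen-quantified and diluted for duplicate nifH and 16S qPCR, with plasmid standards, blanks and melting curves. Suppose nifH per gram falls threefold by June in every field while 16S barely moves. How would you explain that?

My first thought is whether humic compounds could fake the drop, since they can survive ethanol precipitation. They would have to suppress nifH threefold, about 1.6 cycles, specifically in June, in both sand and clay, while sparing 16S in the same extracts. Degenerate nifH primers can be more sensitive to inhibition, but after column cleanup and dilution that pattern seems unlikely. A further tenfold dilution of a few April and June extracts would check it cheaply.

Could June soil simply yield less DNA, or differ in water content? Either would move 16S too, so the threefold fall in the nifH to 16S ratio argues against both.

I would therefore read this as a real seasonal decline in the nifH-carrying organisms your primers detect, within a bacterial community of fairly constant size. They are usually a small minority, so losing two thirds would barely register in 16S. Because every field responds, I would look for a shared driver, most plausibly spring fertiliser and nitrogen mineralisation eroding their advantage, or drier, better-aerated soil disfavouring anaerobic fixers. Nitrate, ammonium and moisture measurements would help separate these, and October will show whether they recover. Gene copies indicate fixation potential, so I wouldn't infer that fixation itself fell threefold.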